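A treatment chosen to stop one process often disturbs a connected one, and the comparison with controls then contains both effects.

Potassium iodide, applied to Arabidopsis buds over several days, removes hydrogen peroxide. It also raises the superoxide signal in the petals, by an unknown route. A change in petal cell shape cannot then be assigned to peroxide loss alone.

Streptomycin is given to leaves to halt chloroplast protein synthesis and so prevent photosystem repair. It also delays clearance of the protective pigment zeaxanthin, possibly because the clearing enzyme responds to stalled repair. These cases share a pattern, though no common mechanism is known.

**Worked case**

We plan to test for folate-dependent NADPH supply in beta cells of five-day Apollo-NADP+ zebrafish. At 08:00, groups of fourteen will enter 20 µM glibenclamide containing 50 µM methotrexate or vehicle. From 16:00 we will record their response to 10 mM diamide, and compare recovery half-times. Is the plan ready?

Folate cycling is the intended target, as peroxide and repair were. The connected process is NADP+ production by NAD kinase, which hours of methotrexate can inhibit. Stress appears to create extra NADP+ for folate cycling to reduce, so preventing its formation may remove the very thing to be detected. This plan would wrongly suggest that folate contributes nothing.

Two changes are needed, both particular to this system. Co-treatment erases the effect, so retain eight hours of glibenclamide but add methotrexate only for the last, staggering fish to preserve both intervals. Then measure the plateau, as anisotropy after ten minutes of washout minus anisotropy just before diamide. Late methotrexate pushes this below zero, while the half-time stays similar to vehicle.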